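Dear student,

A yeast proteasome missing the final residue of its Rpt2 subunit stays together under a challenge that separates weakened complexes. You might decide that Rpt2's docking tail is dispensable. Delete all three docking residues, though, and a modest role appears. The two left behind may have been making contact.

Consider also a potent enzyme placed under a sugar-controlled switch in yeast. It can inhibit growth on the repressing sugar, probably through leak. On the inducing sugar even its catalytic mutant inhibits, probably through slight remaining activity, so catalysis looks irrelevant. Each time, a partial loss is read as total, and a real contributor is dismissed.

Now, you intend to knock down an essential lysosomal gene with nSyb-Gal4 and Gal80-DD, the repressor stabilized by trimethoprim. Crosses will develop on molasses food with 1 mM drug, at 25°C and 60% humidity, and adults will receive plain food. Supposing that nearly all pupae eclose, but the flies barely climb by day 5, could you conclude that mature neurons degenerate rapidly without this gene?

Your inference needs a dampened activity to be nil, when even a fraction can matter to a vulnerable process. Repressed Gal4 is your shortened tail or leaky sugar switch, and development is the contributor you would dismiss. Those flies may have been sick since they were larvae, so you would overstate the speed of adult decline. Eclosion is no defense, as impaired flies often manage it.

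At 25°C, the drug gives only partial repression of nSyb-Gal4. Yeast couldn't have told you the remedy, which is to add cooling, probably because it lowers Gal4 output. Mix trimethoprim to 1 mM (0.29 g/L), rear at 18°C through pupation, and transfer newly eclosed flies to plain food at 25°C. Test day-1 climbing against control RNAi, with at least five cohorts of 10–15 males per genotype. Even if a reporter shows nothing, score the lysosomal phenotype itself in larvae, new adults and older flies.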